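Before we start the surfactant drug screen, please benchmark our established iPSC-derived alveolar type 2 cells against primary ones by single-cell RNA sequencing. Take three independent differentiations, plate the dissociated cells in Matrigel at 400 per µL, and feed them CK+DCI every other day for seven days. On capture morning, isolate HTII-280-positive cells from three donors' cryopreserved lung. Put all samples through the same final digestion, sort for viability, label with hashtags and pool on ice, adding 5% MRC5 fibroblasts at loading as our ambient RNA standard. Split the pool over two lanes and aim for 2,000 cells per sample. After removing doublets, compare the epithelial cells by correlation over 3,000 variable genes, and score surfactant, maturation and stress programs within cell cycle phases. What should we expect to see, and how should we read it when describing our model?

I expect our cells to share the core type 2 identity, including NKX2-1, SFTPB, ABCA3 and LPCAT1, while being more proliferative and less mature than the donors' cells. SFTPC, SFTPA1 and MHC class II genes will probably be lower, since CK+DCI sustains Wnt signalling and expansion. Nutrient exhaustion could mimic immaturity, but seven days at this density with regular feeding makes that unlikely.

Sequencing capacity is shared among transcripts, and surfactant messages can take a large fraction in primary cells. That could depress other normalized values and exaggerate differences, so I wouldn't interpret a small, uniform rise across our cells' other genes as activation. Those abundant messages could also leak into the pool and make our cells look more mature. The fibroblasts cover that risk, since they share the suspension and should express essentially no surfactant genes. Five percent should yield several hundred, recognizable by their own markers.

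Six samples at 2,000 cells each is a comfortable load for two lanes, and pooling keeps lane effects separate from cell source. Primary cells will supply very few cycling cells, so the G1 comparison will carry the weight. The common digestion cannot erase their freezing and isolation history, which means higher stress scores there may reflect handling. Correlation across variable genes emphasizes differences, so I'll judge it against agreement among donors.

I'll run the benchmark as specified, treating the three differentiations and three donors as the replicates. If surfactant expression clearly exceeds the fibroblast background while maturation scores remain lower in G1, I'll describe our model as type 2-like cells with an active surfactant program and incomplete maturation relative to cryopreserved HTII-280-positive cells. That would support starting the screen, with claims about surfactant processing and secretion left to its functional readouts.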